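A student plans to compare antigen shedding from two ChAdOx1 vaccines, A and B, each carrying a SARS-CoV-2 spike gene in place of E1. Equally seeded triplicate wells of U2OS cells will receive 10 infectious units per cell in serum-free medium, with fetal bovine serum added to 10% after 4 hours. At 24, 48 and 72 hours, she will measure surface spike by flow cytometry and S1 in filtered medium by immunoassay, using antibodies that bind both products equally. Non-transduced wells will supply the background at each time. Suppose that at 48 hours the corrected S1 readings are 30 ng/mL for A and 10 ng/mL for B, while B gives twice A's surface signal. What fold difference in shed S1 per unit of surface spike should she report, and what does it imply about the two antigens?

Let's set A's background-corrected surface signal to one unit and B's to two. We then have 30 divided by one for A and 10 divided by two for B, which is 30 against 5. Equal antibody binding makes those numbers comparable.

Could dying cells be supplying the S1? Non-transduced wells would not correct for that. However, both vectors lack E1, and U2OS cells do not supply it, so we expect no lytic replication. Ten infectious units per cell is a moderate dose, matched between vaccines, and four hours without serum is mild. To explain a sixfold gap, A would need to cause substantial, selective cell damage by 48 hours. Nothing here suggests that, and a viability dye in the flow run would show it.

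We should also ask whether filtered medium contains whole spike on small vesicles. It may contain some, but that contribution should roughly follow membrane expression, which is higher for B. It is therefore an unlikely source of A's excess.

She should report about sixfold more shed S1 per unit of surface spike for A than for B at 48 hours. Since we are dividing accumulated S1 by a surface snapshot, this is a relative shedding index rather than a rate constant. It implies that B retains S1 better and displays more intact spike, while A loses S1 more readily. That fits B being stabilised or less readily cleaved, although these measurements do not distinguish the two.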